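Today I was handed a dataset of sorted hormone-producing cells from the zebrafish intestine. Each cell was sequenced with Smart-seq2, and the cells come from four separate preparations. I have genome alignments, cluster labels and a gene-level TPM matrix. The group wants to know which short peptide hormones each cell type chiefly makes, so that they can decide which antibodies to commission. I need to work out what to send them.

I should rank these genes by depth over the coding sequence, then inspect their coverage. The matrix includes untranslated reads, and a small hormone gene can have a heavily covered, long 3′ UTR with little signal over the part that encodes the peptide. Sorting it could send us after a hormone these cells hardly make.

Smart-seq2 reads span transcripts, so I can separate the two regions. I couldn't do this with 3′ tags.

I'll pool cells by cluster within each preparation and verify the start and stop codons. Depth will be aligned coding bases divided by coding length, with overlapping mates counted once. I'll divide that by the summed depths of all coding genes, multiply by a million and average the preparations.

For leaders and big movers, I need to see reads across the mature hormone. Oligo(dT) priming can skew a whole library towards 3′ ends, so I'll compare suspicious profiles with transcripts of similar length.

The correction is sensible but unbenchmarked, and it still measures only RNA. I'll suggest mass spectrometry before they pay for antibodies.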